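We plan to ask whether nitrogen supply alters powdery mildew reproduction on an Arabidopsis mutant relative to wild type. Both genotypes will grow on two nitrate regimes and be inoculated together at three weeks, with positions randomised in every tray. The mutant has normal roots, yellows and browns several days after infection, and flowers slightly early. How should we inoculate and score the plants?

Uneven spore fall is the obvious concern, but randomised positions keep it from systematically favouring any group. More consequential is that one subject reacts only after a lag. Whenever observation stops within such a lag, a working response is recorded as absent. Toxoplasma parasites that survive a drug but grow slowly leave no visible holes in a host cell layer at the usual week, and are counted as killed unless given about twelve days.

Here the lagging event is browning, which probably deprives the fungus of the living tissue it needs. The customary assay, with isolated colonies counted on day five, could finish first. The genotypes might then match on both regimes, and we would wrongly decide that there was no resistance for nitrogen to influence.

Resistance of this kind can also depend on inoculum density, since heavy inoculation can advance lesions by about three days. Apply roughly 100 conidia/mm², verified on agar-coated coverslips. Plan to harvest on day seven, using a pilot on each regime to confirm that lesions appear about three days beforehand. Stain at least ten leaves per group, from separate plants, with trypan blue. Count mature conidiophores in five random fields per leaf, including dead or empty fields, and divide by the total area examined. For comparison, give a parallel set 1 conidium/mm² and score it per colony on day five.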